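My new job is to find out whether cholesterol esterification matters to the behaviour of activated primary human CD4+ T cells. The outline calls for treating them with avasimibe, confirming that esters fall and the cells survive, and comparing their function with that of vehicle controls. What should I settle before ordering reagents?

I should run pactimibe and eliglustat beside avasimibe and vehicle, measuring plasma membrane hexosylceramide and ceramide throughout. Avasimibe also suppresses glucosylceramide synthase in these cells, sending the first lipid down and the second up, which ester and survival checks would miss. Pactimibe, at a non-toxic dose matched for ester loss, tests SOAT. Eliglustat tests the synthase, whereas PDMP has too many other actions. I'll favour esterification if only pactimibe reproduces the phenotype and leaves sphingolipids alone, favour the synthase if only eliglustat does, and follow both pathways if both do.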